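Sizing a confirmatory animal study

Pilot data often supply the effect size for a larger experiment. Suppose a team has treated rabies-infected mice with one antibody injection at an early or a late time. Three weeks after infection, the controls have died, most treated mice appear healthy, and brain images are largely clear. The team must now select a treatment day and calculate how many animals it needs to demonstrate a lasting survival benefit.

The calculation requires long-term survival, which this pilot has yet to measure. Antibody may only defer disease, even in immunocompetent mice. Virus can return two to three weeks after dosing and kill more than two months after infection.

Extend the pilot for several months, imaging the inoculation site, spine and brain, and check apparent cures by quantitative RT-PCR. Estimate final survival separately for each treatment day. Earlier treatment usually wins, and evidence for exceptions is sparse, but laboratories differ, so confirm the ranking locally.

Then estimate the number per group, for 80% power at a two-sided 5% level, as n = 7.85 × [p1(1 − p1) + p0(1 − p0)]/(p1 − p0)², where p1 and p0 are final treated and control survival. Choose a conservative p1 and verify small samples with an exact method. If late deaths halve the apparent benefit, the required number can grow severalfold.

These estimates may not transfer to repeated dosing or vaccination, and they never warrant delaying prophylaxis in people.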